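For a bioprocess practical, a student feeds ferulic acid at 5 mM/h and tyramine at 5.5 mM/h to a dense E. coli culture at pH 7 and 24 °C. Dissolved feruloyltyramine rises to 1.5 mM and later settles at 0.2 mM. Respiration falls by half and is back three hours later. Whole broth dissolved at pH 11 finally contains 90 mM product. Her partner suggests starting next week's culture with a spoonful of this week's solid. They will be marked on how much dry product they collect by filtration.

Question 1. Should they follow the partner's suggestion?

No. They should again let the product supersaturate and precipitate unaided. Seeding with crude or purified solid suppresses the peak, but tends to clog the filter and adds no titer. Because the evidence is modest, any later test of seeds needs an unseeded control, judged by filtration time and recovery.

Question 2. Does the fall in respiration call for action?

It does not, because a temporary halving is expected and it reversed by itself. Seeds may aid recovery but would not stop the fall. A lasting decline with substrate buildup would call for slower feeding early in the run, or harvesting near its end.

Question 3. How much has precipitated, and how should they collect it?

The solid accounts for 90 − 0.2 = 89.8 mM. They should vacuum-filter it fresh on 16–40 µm sintered glass, since refrigeration beyond two days impairs filtration. After one or two washes with 30–50 mL of 2% HCl, they should dry it and check filtrate loss and purity by mass and HPLC.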